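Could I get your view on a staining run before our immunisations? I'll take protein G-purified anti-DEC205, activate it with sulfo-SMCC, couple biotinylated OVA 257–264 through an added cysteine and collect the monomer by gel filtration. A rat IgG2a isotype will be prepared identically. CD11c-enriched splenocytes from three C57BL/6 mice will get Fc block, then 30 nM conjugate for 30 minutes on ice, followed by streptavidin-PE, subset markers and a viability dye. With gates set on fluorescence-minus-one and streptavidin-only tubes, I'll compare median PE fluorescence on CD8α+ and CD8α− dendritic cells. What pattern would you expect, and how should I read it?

The pattern depends on which parts of the conjugate can bind a cell. The antibody should favour CD8α+ dendritic cells, which are rich in DEC205, but could the cargo bind too? OVA 257–264 is an H-2Kb ligand and your mice express H-2Kb, so it deserves a check. Whether a tethered peptide really binds cannot be reasoned out. Limited experimental evidence indicates that this one does, even on ice, although class I remains only a suggested partner.

I'd therefore expect CD8α+ cells to be brightest, a smaller shift on CD8α− cells, and weak staining of both by the isotype conjugate. Fc block and monomer collection would not remove that contribution.

Run the stain with two additions for each conjugate, preincubating separate tubes for 15 minutes with 15 µM unbiotinylated peptide or 100 µg/ml unlabelled anti-DEC205. If peptide largely removes the isotype signal and antibody only partly blocks targeted staining, read the binding as a mixture of both routes, and move to a longer antigen before immunising.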